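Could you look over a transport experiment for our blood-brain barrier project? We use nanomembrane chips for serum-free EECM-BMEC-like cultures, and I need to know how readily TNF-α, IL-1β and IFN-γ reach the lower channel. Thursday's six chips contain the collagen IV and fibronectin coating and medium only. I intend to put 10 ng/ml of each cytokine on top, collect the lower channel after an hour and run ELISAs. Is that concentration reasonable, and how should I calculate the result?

Yes, use 10 ng/ml. That concentration would worry me if you were treating your living monolayers overnight, because the mixture can disrupt most of their barriers at about 25 pg/ml each and remove cells at 50 to 100 pg/ml. Thursday's chips have no cells to injure. Your input should therefore be chosen for reliable detection, and a few pg/ml would probably leave the collected samples below the assay range.

1. Prepare the mixture in low-binding tubes, using medium with carrier protein, and save some to measure the actual input.
2. Check for bubbles, load the upper wells and avoid liquid level differences that would drive flow through the membrane.
3. At one hour, recover the lower channel contents and record the total collected volume.
4. Dilute samples into each ELISA's range, with standards in matching medium.
5. For each cytokine, calculate P = Ct·V/(Ci·t·A). Here Ct is the collected concentration, V is the collected volume, Ci is the input concentration, t is time and A is membrane area.

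The formula assumes that the lower compartment stays much more dilute than the upper one, so shorten the interval if necessary. Report the result as the apparent permeability of the coated chip.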